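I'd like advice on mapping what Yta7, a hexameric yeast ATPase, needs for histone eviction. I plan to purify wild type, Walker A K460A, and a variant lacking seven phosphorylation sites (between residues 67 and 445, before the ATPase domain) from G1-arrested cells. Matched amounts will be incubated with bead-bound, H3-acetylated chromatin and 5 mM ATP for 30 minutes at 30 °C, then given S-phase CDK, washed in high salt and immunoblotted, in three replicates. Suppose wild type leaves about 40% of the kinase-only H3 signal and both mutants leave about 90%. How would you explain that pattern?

Consider what your Yta7 experiences. It leaves G1 cells with its CDK sites largely unphosphorylated, then spends half an hour with acetylated chromatin, free to bind and turn over ATP. Could it exhaust its fuel before the kinase arrives? As a rough estimate, 50 nM hexamer using five ATP per second would consume under 0.5 mM of your 5 mM. It should still be well supplied when phosphorylation begins, and the histones it then extracts will leave in the wash.

Could the mutants instead have fallen apart or never reached the chromatin? They would need to lose most of their assembly or binding to cut eviction from 60% to 10%. The seven sites lie outside the ATPase core that builds the ring, and wild type from G1 also lacks most phosphates there, so both should start in similar states. Walker A substitutions do destabilise some AAA+ rings, but Yta7 has a second ATPase-like tier supporting the hexamer, and K460A leaves its histone-binding regions intact. Two gross structural failures are therefore unlikely, although gel filtration and a bead-binding blot would help you assign the precise defective step.

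I would read your pattern as H3 eviction requiring both a functional ATP site and the N-terminal phosphorylation sites, with each mutant losing roughly five-sixths of the activity. Most likely, S-CDK phosphorylation stimulates the motor: K460A can receive the signal but cannot do the work, while the seven-site variant has the motor but cannot be activated. Include wild type without kinase to show that activation directly.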